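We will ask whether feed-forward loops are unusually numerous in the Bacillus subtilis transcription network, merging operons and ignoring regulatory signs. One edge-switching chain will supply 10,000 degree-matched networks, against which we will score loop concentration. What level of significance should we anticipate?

Your yardstick is the variation along one trajectory. When each sample grows out of the last, a run can look settled while exploring very little. Simulations of cyclic peptides, for instance, can hold steadily to a wrong shape because they rarely cross the barrier out of it.

Your chain may likewise linger among similar wirings. If so, expect overstated significance that changes greatly on rerunning, even with 10,000 networks. I can't predict the value.

Please propose at least four differently seeded chains, comparing their histograms and verdicts. If they disagree, increase the switches before and between samples, and report persistent disagreement as unresolved. Concentration also measures a share of subgraphs, whose total shifts during rewiring, so it can contradict the count. Since you ask about numbers, make counts primary and report both, with their ranges of empirical p-values across chains.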